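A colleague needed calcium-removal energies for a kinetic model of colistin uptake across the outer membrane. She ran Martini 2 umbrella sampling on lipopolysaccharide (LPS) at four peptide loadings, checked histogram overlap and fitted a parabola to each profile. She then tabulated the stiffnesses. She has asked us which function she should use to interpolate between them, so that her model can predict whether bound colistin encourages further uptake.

The choice of function matters far less than whether the tabulated trend has the right sign. Martini 2 LPS can turn glassy when calcium is withdrawn, immobilising sugars, ions and water. Extra colistin moves that transition toward milder depletion. Her stiffnesses could therefore encode freezing and make uptake appear self-limiting when it is not. Good overlap does not exclude this.

She should return to every window and time-average lateral densities over a common duration, with one map each for calcium, core and headgroup water. She should also calculate lipid A phosphate fluctuations, √⟨|x − ⟨x⟩|²⟩, from the same frames. A window counts as frozen when the maps, particularly water, become spotty and the mean fluctuation sinks below that of unbiased, peptide-free LPS.

Only fits within a range mobile at all four loadings should feed the model. If that range is missing, or stiffening accompanies freezing, these data cannot isolate the parameter. Such filtering has not been validated as a correction, so she should check the sign atomistically, with and without colistin, before predicting uptake.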